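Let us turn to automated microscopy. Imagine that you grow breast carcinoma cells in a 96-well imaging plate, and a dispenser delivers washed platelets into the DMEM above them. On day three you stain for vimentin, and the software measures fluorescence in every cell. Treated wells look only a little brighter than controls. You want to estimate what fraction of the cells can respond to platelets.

You could adjust the brightness threshold all afternoon, but no software recovers protein that was never induced. Think about the platelets sinking through medium with nearly 2 mM calcium. We suspect that some fire before they land, leaving a weaker stimulus and too few positive cells.

So program one extra dispense, EGTA, directly before the platelets, at about one mole per mole of calcium. For 100 µL in total, 4 µL of a 50 mM solution makes 2 mM. Resist being generous, because past 3 mM you may lose nearly the whole response.

The mechanism is unproven and the dose is provisional, so devote a plate to checking. Put 0, 1, 1.5, 2, 2.5 and 3.5 mM across the columns, and assign rows to buffer, platelets or 20 ng/mL TGF-β. Feed with two volumes of medium at 24 hours and image on day three. Take the column with the best platelet signal, undisturbed controls and no cell loss, and count your responders there. Score vimentin itself, because chelation alone can change junctions.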